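A quick look at their culture medium would suggest that young brain organoids cannot convert the thyroid hormone T4 into T3. Yet disrupted organoids make T3 readily. To appear in the medium, the hormone must also survive and leave the cells, which possibly retain or destroy it.

A nerve pathway can go missing too. One fluorescent reporter barely shows the mitral cells of the mouse's main olfactory bulb even when they are genetically tagged, possibly because it is silenced there. In both cases, seeing the event requires a second event, which may be the one that fails.

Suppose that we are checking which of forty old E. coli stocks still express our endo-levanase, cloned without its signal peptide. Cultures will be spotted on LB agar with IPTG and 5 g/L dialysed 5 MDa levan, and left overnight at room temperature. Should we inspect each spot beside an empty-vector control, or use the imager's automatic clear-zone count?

The automatic count also depends on a second event, and will reject anything that achieves only the first. Cutting levan corresponds to making hormone or tagging a neuron, while turning transparent corresponds to export or fluorescence. Good stocks could be thrown away. Unlike the organoids, however, these cells need no disruption, because the plate already offers another sign.

Partial digestion can make levan agar cloudier, possibly because fragments aggregate. Expressing E. coli gives a wide turbid halo, whereas about 20 µg of purified enzyme gives a clear centre with a turbid border. Choose inspection.

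1. Spot 5 µL of each culture and of the control.
2. Record turbid and clear zones separately, accepting either as a candidate positive.
3. Cut plugs from each zone, its border, distant agar and the control, and melt them at 100°C.
4. Run 0.5 µL of each by silica thin-layer chromatography beside levan and sugar standards.
5. Confirm a stock when its zone contains an oligosaccharide ladder that distant and control plugs lack.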